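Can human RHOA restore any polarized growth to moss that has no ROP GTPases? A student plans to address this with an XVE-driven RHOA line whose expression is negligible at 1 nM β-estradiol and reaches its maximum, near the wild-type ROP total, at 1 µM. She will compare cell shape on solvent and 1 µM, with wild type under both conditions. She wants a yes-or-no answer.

Start from the chain that produces the observation. A dose d gives an expression level E(d), and polarized growth appears if the protein can do the job and E(d) reaches some requirement T. A negative result is therefore most informative when expression is as high as the line allows without becoming harmful.

A single high dose misleads when the aim is to separate several requirements in a sensitive line. Inducible ROP2, for example, can cross successive thresholds below 1 nM. A high dose can also mislead in a very strong line, since a roughly thirtyfold ROP excess impairs growth.

Here, however, E(1 nM) is negligible, so lower doses would effectively repeat the solvent control. E(1 µM) is the maximum and lies near the normal family total, far from such an excess. If this line can reach T, it does so at 1 µM.

Polarized growth on estradiol alone will indicate rescue, while its absence will mean no rescue at the expression this line attains. Wild type controls for the inducer itself. She should match the solvent across plates and run the 1 µM comparison as planned.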